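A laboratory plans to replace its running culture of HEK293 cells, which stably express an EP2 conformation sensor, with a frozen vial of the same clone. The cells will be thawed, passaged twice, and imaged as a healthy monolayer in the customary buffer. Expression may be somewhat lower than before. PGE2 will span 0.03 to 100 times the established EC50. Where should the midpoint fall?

Lower expression might shift an amplified response, but a conformation sensor has no receptor reserve to lose. A subtler issue is that a constant is being reused after freezing and thawing, and treatments that change a protein's physical setting can change its binding. Prostanoid receptors in freeze-thawed fragments can have EC50 values 10 to 30 times higher, leaving a series short of its plateau. That effect is unexplained and varies among laboratories, so it should be checked whenever fragments are used.

It requires, however, that the cells be disrupted when measured. These will have recovered and divided, and the debris will have gone with the medium changes. Both old and new measurements are therefore on intact cells. Expect the midpoint near the established EC50, run the series as planned, and fit it in the normal way.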